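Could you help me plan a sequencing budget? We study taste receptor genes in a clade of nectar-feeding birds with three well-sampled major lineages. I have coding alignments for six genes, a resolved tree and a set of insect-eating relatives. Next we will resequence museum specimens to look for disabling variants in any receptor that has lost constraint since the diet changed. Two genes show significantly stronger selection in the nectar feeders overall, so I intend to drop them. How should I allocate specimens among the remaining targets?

Keep all six genes until you have tested the three lineages separately. RELAX models dN/dS, or ω, as ω(test) = ω(reference)^K, with K below 1 meaning relaxation. Treating all nectar feeders as one test set gives them a single K. One lineage can push it significantly above 1 while another is losing constraint on the same diet, so you could be discarding your best targets.

Here is the order I would work in.

1. Place verified premature stops, frameshifts and splice-site mutations on the tree. Unshared mutations suggest independent losses. Retain alignable pseudogenes with their disrupted codons masked. For copies too eroded to align, rely on the mutations themselves.
2. Fix the three lineages as your partitions now, for every gene, even if all copies look intact. Do not subdivide down to a few short branches.
3. Keep the overall fits as provisional results.
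4. Run each lineage as test, including its internal branches. Explicitly assign the same insect eaters as reference each time, and leave the other two lineages unlabelled so that they stay out of it. Correct for all eighteen tests.
5. Examine K as well as significance. Where directions agree, the overall fit is a fair summary. Where they differ, record each lineage's result and rerun the overall test without the suspected driver.
6. Check the answers against your mutation map and branch-model dN/dS. If a group with pseudogenes appears intensified, suspect mixed regimes or misalignment. Rerun without pseudogenes to learn whether intact copies are relaxed too, and compare receptors to see whether a shift is gene-specific.

Then give most specimens to the combinations of gene and lineage that show relaxation or verified disruptions. Keep some for nonsignificant cases, which may simply lack power. Relaxed genes can remain intact and expressed, so your survey may find no disabling variants even in good candidates.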